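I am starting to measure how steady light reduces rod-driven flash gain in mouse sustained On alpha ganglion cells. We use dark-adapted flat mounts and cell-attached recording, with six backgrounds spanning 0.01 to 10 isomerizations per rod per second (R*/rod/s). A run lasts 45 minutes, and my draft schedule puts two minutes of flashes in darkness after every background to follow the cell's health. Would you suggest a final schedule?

Test those dark blocks before relying on them. In macaque On parasol cells, a circuit nonlinearity holds dark gain slightly below its peak, and prior light appears to ease this suppression even with negligible bleaching. A rise from that source can cancel a fall from rundown. The evidence comes from few cells, and mouse may differ.

1. In fresh tissue, record several flash strengths in darkness before showing any background.
2. Find a dim background where doubling a weak flash doubles the response and repeated blocks agree. The primate working value, 0.05 R*/rod/s, is only a starting guess.
3. Measure it immediately after the dark series and after every test level, always with the same flash.
4. Calculate gain as baseline-subtracted spike count divided by flash strength. Reject stretches where settled reference gain shifts persistently beyond its uncertainty.
5. Use only the opening series for dark normalization.

In pilot cells, add late dark blocks as well. If dark gain changes while reference gain holds, darkness is reporting light history and cannot serve as your health check.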